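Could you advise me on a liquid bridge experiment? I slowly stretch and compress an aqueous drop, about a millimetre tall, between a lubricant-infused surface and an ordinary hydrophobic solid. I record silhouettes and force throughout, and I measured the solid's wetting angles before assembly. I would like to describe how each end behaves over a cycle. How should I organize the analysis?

Treat the two ends separately, and expect the solid to differ from its dry state. Lubricant can cloak the drop and cross over. The texture holds a continuous film, but a plain solid may be only partly wetted, leaving an oil ridge that pins. Assuming either dry or slippery behavior can therefore badly underestimate its angle range.

1. Plot each end's radius and angle against height. With a ridge, the infused end slides at a nearly constant angle. The solid end hardly moves, and its angle sweeps around twice the dry range in a sloping loop without plateaus.
2. Inflate and deflate a sessile drop on the solid before and after oil reaches it. A wider range indicates ridge pinning.
3. Confirm transfer with dyed oil, as the ridge may be invisible.
4. Measure the cloaked drop's tension by pendant drop before calculating forces, because cloaking can lower it by about a quarter.

The evidence is narrow and the ridge is inferred, so these controls matter. Fast motion or a solid that keeps a continuous film may behave differently.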